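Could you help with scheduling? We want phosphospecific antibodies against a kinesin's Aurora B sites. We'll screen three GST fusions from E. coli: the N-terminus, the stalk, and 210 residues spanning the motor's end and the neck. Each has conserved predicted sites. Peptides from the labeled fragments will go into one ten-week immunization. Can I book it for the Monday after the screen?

Your date depends on one arbitrarily cut piece speaking for every site it contains. A partly removed structure can suppress what the rest would do alone, so a piece may fail where a smaller one works. In yeast display, a short greasy stretch left on a receptor can keep much of it from the cell surface, probably through aggregation, and trimming improves display.

Your leftover is the partial motor. If it misfolds and hides its serines, you'll order no antibody against them, and adding one will cost another ten weeks. Nobody knows how often this happens, but a bacterial kinesin fragment can be blank with Aurora B while a shorter piece of it labels efficiently.

So clone pieces of about 120 residues around each cluster in or beside the motor now, cutting in loops and keeping the residues flanking each site. Screen them alongside the longer fusions, with INCENP to activate the kinase. Allow time to confirm positives by mass spectrometry and look for them in native protein, since trimming can expose buried residues. Book the immunization after that, and include conserved motor sites from any positive piece, even if the N-terminus is far brighter.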